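A fruit fly's memory neurons can show normal calcium signals in their axons while hardly firing at all. This happens after several days of expressing a bacterial sodium channel, probably because slow voltage swings still admit calcium, helped by local compensation. Anyone watching only the calcium would credit it to spikes.

The difficulty is a general one. A signal that can be made in two ways may survive the loss of the way that interests us.

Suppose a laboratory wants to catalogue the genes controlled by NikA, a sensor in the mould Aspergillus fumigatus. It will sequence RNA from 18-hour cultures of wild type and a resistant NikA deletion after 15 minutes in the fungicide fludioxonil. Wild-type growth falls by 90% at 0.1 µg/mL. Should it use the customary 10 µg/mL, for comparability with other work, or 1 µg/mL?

Here, too, one cause is missing and only the consequence is watched, so any substitute will hide the loss. NikA stands where the spikes stood, and gene activity replaces calcium. Genes that still switch on in the mutant could be struck from the catalogue, although the sensor does control them.

The fly cannot tell us when a mould will find a substitute. That is a particular fact about this drug, and the mechanism is unknown. In these cultures, the pathway requires NikA at one and ten times the growth-inhibiting concentration, but partly responds without it at a hundred times, resistance notwithstanding.

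The better choice is therefore 1 µg/mL. Before sequencing, the laboratory should give both strains solvent alone and 0.1, 1 and 10 µg/mL, measure a few known target transcripts, and confirm that its chosen dose induces them in wild type only.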